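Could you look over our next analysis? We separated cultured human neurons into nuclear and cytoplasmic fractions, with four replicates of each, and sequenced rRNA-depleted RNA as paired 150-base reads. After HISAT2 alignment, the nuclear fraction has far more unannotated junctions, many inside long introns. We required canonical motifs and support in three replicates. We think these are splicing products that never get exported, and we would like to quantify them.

Your nuclear fraction is rich in intronic repeats, which could produce this pattern without extra splicing. HISAT2 can explain a mismatched, unspliced read by jumping between nearby repeat copies. The jump can have a canonical motif and a long overhang, and it recurs in replicates. Even within brain tissue, intron-rich depleted libraries have a five- to eightfold larger share of suspect spliced alignments than poly(A) libraries.

Run EASTR on every sample before counting, or implement it as follows.

1. Extract a 100-base window centered on each of a junction's splice sites.
2. Align the pair in minimap2 with k-mer length 3, minimizer window 2, chaining score 25, match 3, mismatch penalty 4, gap opening 12/32 and extension 2/1. Keep junctions that give no alignment.
3. Take the central 30 bases of each aligned segment, and make a hybrid of the 15 exonic bases from each side of the junction. Count end-to-end genomic hits for all three with Bowtie2.
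4. Treat similarity as two-anchored when it extends at least seven bases on both sides of both sites, with starts offset by under 14 bases. Flag these junctions if both segments map repeatedly or the hybrid maps contiguously.
5. Among the others, retain likely duplicated exons, with offsets of at least 43 bases and no hybrid hit. Flag the remainder only if both segments have roughly ten or more hits.
6. Delete alignments supporting flagged junctions, and screen your guide annotation too.

Confirm that removals are overwhelmingly unannotated and score poorly in SpliceAI. Assemble before and after filtering, and inspect lost reference transcripts, particularly in tandem families. Then report the flagged percentage for nucleus and cytoplasm separately and recount distinct junctions.

Your export hypothesis applies only to whatever excess remains. The screen is supported mainly by agreement with annotation, so test important survivors experimentally.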